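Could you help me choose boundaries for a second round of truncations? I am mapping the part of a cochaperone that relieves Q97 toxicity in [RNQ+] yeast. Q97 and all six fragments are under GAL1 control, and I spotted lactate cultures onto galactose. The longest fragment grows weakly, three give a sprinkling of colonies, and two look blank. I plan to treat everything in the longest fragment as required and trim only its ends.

That sprinkling of colonies could mean three shorter fragments still work. They switch on together with Q97, which aggregates within hours, so real suppressors may save very few cells. Count those colonies against empty vector across independent transformants.

Before choosing boundaries, grow fresh transformants overnight in selective 2% galactose, equalize densities, and spot tenfold dilutions beside lactate-grown samples. This approach has limited testing, so check that Hsp104 grows evenly while vector stays inhibited. Then design your next truncations around the shortest fragment that reproducibly gives uniform rescue after preinduction.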